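Dear student,

Counting parasite cysts in mosquito guts is supposed to tell us how many insects will become able to transmit malaria. In hot conditions it flatters the parasite badly. Infections establish but many never reach the salivary glands, perhaps because cysts fail to rupture. A milestone can be reached normally although the journey is never completed.

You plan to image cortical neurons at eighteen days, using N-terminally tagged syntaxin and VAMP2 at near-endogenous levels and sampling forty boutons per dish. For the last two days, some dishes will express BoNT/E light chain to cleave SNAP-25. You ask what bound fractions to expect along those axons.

Your FRET also records a milestone, and removing something needed later need not erase it. Think of the paired proteins as the gut infection and of vesicle fusion as reaching the glands. If you predict no signal, you will mistake what remains for surviving release or a failed treatment.

The mosquitoes cannot tell us how much remains, or where; that is particular to these synapses. Untreated, expect about 34% binding in boutons and 22% in shafts. Cleavage nearly abolishes the post-fusion complexes common to both, taking shafts close to background. Boutons stay near 16%, probably because active zones promote binary complexes.

Calculate your own untreated bouton-minus-shaft difference, add several points, and write that down as your prediction. Then verify silencing from the cleared shafts and from immunostaining for intact SNAP-25, and expect the hotspots to stay.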